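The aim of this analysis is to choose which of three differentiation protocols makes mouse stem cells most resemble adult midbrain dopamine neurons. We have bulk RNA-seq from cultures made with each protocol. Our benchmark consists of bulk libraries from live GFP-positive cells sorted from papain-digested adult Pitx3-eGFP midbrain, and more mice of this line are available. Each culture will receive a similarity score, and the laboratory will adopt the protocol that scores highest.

We will rebuild the benchmark before scoring, because it could reward cultures containing glutamatergic or GABAergic neurons. Pitx3-eGFP includes Dat-low neurons, about half of them non-dopaminergic. Although Dat-low cells form roughly a tenth of labelled cells in tissue, they can exceed half after isolation. The size of this shift is not well established, so we will measure it locally.

1. We will target classical Dat-high neurons and report the exclusion of Th-positive, Dat-low subtypes.

2. We will score GFP, TH and Slc6a3 in age-matched sections spanning the midbrain and its midline.

3. We will index-sort and sequence individual cells. Only clusters co-expressing Th, Slc18a2 and Slc6a3 will enter each animal's summed profile.

4. We will calculate each group's relative recovery as [s/(1−s)]/[t/(1−t)], where s and t are its sorted and tissue fractions. Retained subtypes will be weighted by tissue abundance. If losses are severe, we will try nuclei and repeat the comparison.

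5. We will rank protocols against this profile and relabel the original libraries as Pitx3-expressing neurons.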